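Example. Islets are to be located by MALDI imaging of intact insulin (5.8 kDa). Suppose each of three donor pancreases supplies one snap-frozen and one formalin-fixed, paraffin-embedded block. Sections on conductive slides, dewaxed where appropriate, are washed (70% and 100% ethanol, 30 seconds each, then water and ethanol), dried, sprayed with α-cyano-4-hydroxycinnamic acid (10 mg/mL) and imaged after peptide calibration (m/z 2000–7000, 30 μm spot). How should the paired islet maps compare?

To give a peak near m/z 5808, insulin has to dissolve out of the section into the matrix spray and enter the crystals as a free, unmodified molecule. In frozen tissue this works well. Beta cells are packed with insulin, the brief washes remove much of the interfering lipid and salt, and a 30 μm spot puts several pixels across a typical islet of 100–200 μm.

Formalin changes the molecule being measured. It reacts with insulin's amino termini, its lysine and other side chains, forming adducts and cross-links to neighbouring proteins. Cross-linked insulin extracts poorly, and modified molecules that do escape are spread over other masses. Dewaxing removes the paraffin, but neither that nor short ethanol and water washes will undo the cross-links. Insulin is so abundant that a little may remain free, depending on fixation time, but there is no retrieval step to recover the rest. All three fixed blocks share this loss.

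Insulin immunostaining of adjacent sections would locate their islets. For MALDI, the usual route would be heat-induced retrieval and on-tissue digestion, followed by imaging of insulin fragments over a lower mass range.

The paired maps should therefore differ markedly. Frozen sections should show bright, discrete islets, while fixed sections should show weak, patchy or absent intact insulin signal even though their islets are still there.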